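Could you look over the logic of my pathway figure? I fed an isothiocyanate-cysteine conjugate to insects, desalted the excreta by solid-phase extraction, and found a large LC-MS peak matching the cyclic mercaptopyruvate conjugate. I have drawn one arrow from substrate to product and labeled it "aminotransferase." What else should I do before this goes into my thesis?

That arrow claims more than a desalted sample can show. A 4-amino analogue can become your hydroxy product on its own during extraction, in which case the cysteine nitrogen was lost at your bench.

Collect new excreta and run the crude extract immediately, with a control from insects on plain diet. Look for a peak that elutes earlier on reversed phase and weighs 0.984 Da less. Desalt part of the same extract and see whether that peak falls as yours rises.

Next, feed the conjugate labeled with [¹³C₃,¹⁵N]cysteine. Nitrogen retention moves the amino form up four daltons while the hydroxy form moves three, so identify them by retention time. Test tissue extracts for oxygen and keto acid requirements too.

If the nitrogen stays, draw two arrows: a proposed oxidation to the amino form, then spontaneous conversion, possibly during workup. Say that your hydroxy signal may include converted precursor. The precedent is a single beetle species given sulforaphane, and parallel transamination is possible. Keep your original label if fresh samples and short incubations lack the analogue and a keto acid is required.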